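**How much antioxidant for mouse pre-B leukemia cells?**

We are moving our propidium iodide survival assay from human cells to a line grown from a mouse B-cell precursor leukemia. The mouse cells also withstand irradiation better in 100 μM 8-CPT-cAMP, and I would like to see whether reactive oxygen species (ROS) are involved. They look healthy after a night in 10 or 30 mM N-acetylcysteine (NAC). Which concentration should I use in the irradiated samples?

**Best answer**

I would use ascorbate instead. Tolerance of NAC alone does not tell you what happens once the agonist is present. In human B-cell precursor leukemia cells, NAC and 8-CPT-cAMP together cause apoptosis without radiation, killing around a third or more at your lower dose and most cells at your higher one. In an irradiated tube, that looks as though removing ROS abolished protection. Yet scavenging does not seem to be the cause, because ascorbate scavenges without the killing. Nobody can assume that less NAC would be safe, either.

Whether mouse cells behave this way is not established, so begin with a compatibility test.

1. Give unirradiated cells vehicle, agonist, ascorbate or both compounds, and read death at 24 hours. If the pair is clearly worse than either alone, choose another scavenger. Do not try to subtract the excess.
2. For the main run, incubate 4 × 10⁵ cells/mL with 100 μM ascorbate for one hour.
3. Add 100 μM 8-CPT-cAMP, wait 45 minutes and irradiate. A dose of 10 Gy kills about a third of human REH cells, but your line may need a different dose.
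4. Keep an unirradiated partner for all four treatments, and stain everything with propidium iodide at 24 hours.
5. Measure ROS with CellROX Green two hours after irradiation. As a control, apply 25–50 μM hydrogen peroxide for 30 minutes, with and without ascorbate. Make sure ascorbate also lowers the ROS from your actual treatment.
6. Once the unirradiated pair proves harmless, compute 1 − (irradiated viability / matched unirradiated viability). The drop in this value caused by the agonist is its protection.

Losing both ROS and protection supports dependence, which you should confirm with another compatible scavenger. Losing ROS while keeping protection argues against it. If death exceeds that from radiation alone, suspect a toxic interaction. Repeat step 1 whenever you switch agonists.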